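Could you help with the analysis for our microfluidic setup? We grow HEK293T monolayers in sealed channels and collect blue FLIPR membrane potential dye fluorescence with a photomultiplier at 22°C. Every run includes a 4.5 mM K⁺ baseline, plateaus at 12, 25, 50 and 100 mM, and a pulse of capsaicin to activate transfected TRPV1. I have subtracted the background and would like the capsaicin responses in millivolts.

Plot ln(F/F0) against ln(K/4.5) for your four steps, fitting an intercept. This Nernst slope estimates the dye's apparent charge magnitude, giving ΔV = (25.4 mV/slope) × ln(F/F0).

Before converting, compare the slope with 0.7, because even HEK potentials aren't reliably dominated by K⁺. Well below 0.6, your cells may depolarise less than predicted, exaggerating responses twofold or more, so patch sister cultures first. Values of 1 or above suggest understated responses, a risk with Goldman calculations using assumed permeabilities. That benchmark is thinly tested, and your optics could shift it.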